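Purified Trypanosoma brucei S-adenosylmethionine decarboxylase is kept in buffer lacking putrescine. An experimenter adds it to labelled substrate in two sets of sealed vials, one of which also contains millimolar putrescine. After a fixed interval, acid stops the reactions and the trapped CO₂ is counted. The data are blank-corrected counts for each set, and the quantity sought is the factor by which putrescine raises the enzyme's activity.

Incubate the enzyme with and without 4 mM putrescine for about two hours at 37°C, then start with warm substrate, keeping putrescine constant, and divide the rates.

The reason is that activation appears slow despite the high concentration. Suppose the rate climbs from v₀ to v∞ with rate constant k:

v(t) = v∞ − (v∞ − v₀)exp(−kt).

The trap accumulates product, so an assay of length T, begun after a wait P, averages this rate from P to P + T. Integration gives the fraction of the increase captured:

F = 1 − exp(−kP)[1 − exp(−kT)]/(kT).

Take a purely illustrative half-time of 25 minutes and a ten-minute assay. With no wait, F is about 0.13. With a two-hour wait, it is about 0.97.

The true k is not established, and two hours rests on a reported observation. Estimate k by varying P from 0 to 180 minutes. Follow the control too. Its rate reportedly holds steady, but any decline would inflate the ratio and call for a shorter wait.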